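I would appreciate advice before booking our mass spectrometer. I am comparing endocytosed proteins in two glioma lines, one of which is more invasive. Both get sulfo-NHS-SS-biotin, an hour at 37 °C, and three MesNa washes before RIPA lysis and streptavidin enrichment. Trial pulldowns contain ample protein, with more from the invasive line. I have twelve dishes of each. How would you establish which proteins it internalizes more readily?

Spend your first dishes finding out how completely each line strips. Biotin left on the surface is enriched along with cargo, so a larger pulldown need not mean more endocytosis.

1. Prepare unstripped, never-warmed stripped, and warmed stripped cells. Fix, permeabilize and stain them with fluorescent streptavidin for flow cytometry.
2. Scale the readings to the unstripped sample. Call the never-warmed value r and the increase on warming f, then calculate the spurious share as r(1 − f)/[f + r(1 − f)]. Brisk overall uptake can make this small while slow proteins remain badly affected.
3. If your proteins are at risk, follow stripping and quenching with 30 minutes of ice-cold free streptavidin, at 25–50 µg/mL, on intact cells. Give five washes before RIPA, since any excess would hide internalized biotin.
4. Test that treatment yourself, because results are inconsistent across labs. It should bring never-warmed cells down to unlabeled levels and leave intracellular signal alone.
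5. Submit a matching never-warmed control for each line, and subtract it peptide by peptide before comparing them. Submit surface samples as well, since a more plentiful protein can seem to enter faster.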